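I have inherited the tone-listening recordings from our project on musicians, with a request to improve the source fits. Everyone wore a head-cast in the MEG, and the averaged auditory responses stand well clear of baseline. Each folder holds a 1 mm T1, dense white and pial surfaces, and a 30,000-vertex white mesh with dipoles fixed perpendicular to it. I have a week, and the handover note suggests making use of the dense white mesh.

What catches my eye is that the sources sit on the white surface. At this density, going back to its dense normals, or averaging them locally, would move orientations around 10°. Even clean MEG only resolves about 15°, so I could spend the week and gain nothing. I would also still be assuming that columns cross that one boundary at right angles.

The pial files are the useful ones. Lines joining white vertices to their pial partners depart from the normals by around 25°, which recordings this steady should detect.

I need the pairing intact, so I'll take the vertex indices retained in the white mesh, select those from the pial surface, and copy the triangles. Decimating it separately would scramble the pairs. Each dipole stays at its white position w and points along (p − w)/‖p − w‖ toward its partner p. Then I'll rebuild the lead fields and invert the same averages.

Support for this is slim, and I can't assume it extends to tones. I'll subtract each musician's original free energy and tally differences above 3 and below −3 separately.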